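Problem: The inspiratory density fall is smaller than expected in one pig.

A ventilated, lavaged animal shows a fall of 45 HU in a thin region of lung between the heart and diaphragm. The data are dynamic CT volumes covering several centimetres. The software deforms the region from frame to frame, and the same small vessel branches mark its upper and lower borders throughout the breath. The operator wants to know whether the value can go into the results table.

Explanation: Lung slides caudally during inspiration, so a stationary CT plane sees different tissue at the two ends of a breath. Just above a pig's diaphragm, density increases towards the hila at roughly 3 HU/mm. A stationary plane therefore receives denser tissue as the lung fills, which may conceal some 5–15 HU of the fall. For that kind of measurement, tissue change is estimated as observed change − g × d. Here g is the cranial density slope across three adjacent slices at inspiration, and d is the mean caudal displacement from deformable registration.

This region, however, stays between the same vessel branches. It already travels with the tissue, so denser lung does not replace its contents. Adding a correction would overstate the fall.

Action: Complete the ordinary checks.

1. Confirm that the selected frames are end-expiration and end-inspiration. Frames taken partway through the breath reduce the difference.
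2. Confirm that large vessels and bronchi are excluded in the same way in both frames, and that no diaphragm or chest wall is included. A few dense voxels can move the mean.
3. Look up the delivered tidal volume and PEEP. A smaller breath or a different starting inflation may explain the difference from other animals.
4. Recalculate the inspiratory mean minus the expiratory mean over several steady breaths, and average the results.
5. If the answer is still −45 HU, enter −45 HU. Label it as a tracked regional change, since it need not represent the whole lung. A modest value alone is no reason to adjust or exclude an animal.

If you later extract stationary planes from these volumes, check the local slope and compare those planes with the tracked result. Evidence for the gradient differs between groups, and the formula remains without direct validation. Neither uncertainty affects the value obtained here.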